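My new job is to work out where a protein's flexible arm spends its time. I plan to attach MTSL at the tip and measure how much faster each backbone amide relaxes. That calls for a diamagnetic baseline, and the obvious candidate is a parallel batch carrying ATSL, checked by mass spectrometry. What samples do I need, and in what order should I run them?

I should make the baseline by reducing my MTSL sample with ascorbate. On the phosphopantetheine arm of mACP9, that yields single peaks near the holo positions, whereas ATSL yields two peaks apiece for several amides, including those with the biggest enhancements. Those are the very residues I would need. A mass check wouldn't protect me either, since that ATSL sample appears as one species of the right mass. My protein could turn out differently, but I would want to see a clean spectral overlay before trusting ATSL on it.

The order matters, because reduction ends the paramagnetic measurements. I'll label with a tenfold molar excess of MTSL for 16 hours at 20 °C, clear the free label and collect everything paramagnetic. Then I'll add ascorbic acid from a 200 mM stock to a fivefold molar excess and allow two hours at 25 °C. I mustn't use DTT or TCEP, which would strip the probe off.

Before remeasuring, I'll check the pH and see that the bleached peaks have finished recovering. They must be single, at full height and near their probe-free positions at the same pH and temperature. So I'll prepare one MTSL sample and save an untagged aliquot for that HSQC overlay.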